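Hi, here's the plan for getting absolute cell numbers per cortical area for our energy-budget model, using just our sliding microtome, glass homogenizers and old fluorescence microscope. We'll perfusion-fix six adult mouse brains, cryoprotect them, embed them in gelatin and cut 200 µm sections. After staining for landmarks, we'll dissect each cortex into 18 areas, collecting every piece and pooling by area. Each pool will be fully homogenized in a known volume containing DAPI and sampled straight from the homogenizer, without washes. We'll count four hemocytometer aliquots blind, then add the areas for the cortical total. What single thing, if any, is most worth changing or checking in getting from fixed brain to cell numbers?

Your totals come from nuclear concentration multiplied by suspension volume, so tissue shrinkage does not matter, and sampling without washes avoids losses in discarded supernatants. Collecting every piece removes section-sampling error. Misplaced boundaries move cells between areas but leave the cortical total intact. Four well-mixed aliquots should give adequate precision if you count several hundred nuclei per pool, and an old microscope is sufficient for DAPI.

The knife will cut some nuclei, but with diameters around 8 µm in 200 µm sections, only about 4% meet a cut. Whether you lose those or count both fragments, that is a small error for an energy budget.

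The less bounded issue is whether each nucleus survives as a countable object. Counting nuclei in homogenates works well for ordinary fixed tissue, but yours will also have been cryoprotected, embedded, frozen, sectioned and stained. Those steps could make nuclei more fragile or dim their DAPI signal, while adhering gelatin could trap them or require harder grinding. Dividing the cortex into 18 small pools also gives more opportunity for material to remain on tools and glass. A suspension can look fully homogenized despite such losses. Your aliquots and all six brains could then agree closely while all being low, and adding the areas would simply carry the bias into the total. I cannot tell its size from the protocol, but it would pass directly into your absolute numbers.

The one thing I would check is therefore recovery through the whole sectioning route. In the first two or three brains, process one hemisphere as planned and homogenize the opposite cortex directly after fixation, using the same outer boundaries. True left-right differences should be small, and you need no new equipment. If the summed areas match the intact cortex within counting and dissection error, the risk of a substantial processing undercount is low and you can continue unchanged. If they fall consistently short, fix that loss before using the remaining brains.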